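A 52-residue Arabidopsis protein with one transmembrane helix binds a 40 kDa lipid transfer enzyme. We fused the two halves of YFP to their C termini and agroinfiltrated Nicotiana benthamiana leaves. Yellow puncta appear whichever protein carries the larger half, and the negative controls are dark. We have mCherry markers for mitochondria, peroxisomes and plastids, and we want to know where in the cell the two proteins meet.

Consider what produces a yellow punctum. Two fusions must be made, reach the same place and stay together while YFP assembles. The image therefore maps where the tagged proteins meet, and three consequences follow.

First, the small protein weighs about 6 kDa, against 18 kDa for nYFP and 9 kDa for cYFP. Either fragment can cover a targeting signal. If that closes one destination and leaves another open, the leaf still glows, so neither brightness nor tag size identifies a faithful pairing. **Image both reciprocal pairings against every marker.** Two pairings and three red markers make six mixes, plus negative and single-fluorophore controls.

Pooling would conceal any disagreement, so score each pairing separately in three experiments. Calculate Pearson and thresholded Manders coefficients in about ten regions, with Costes randomization for significance. Use time-lapse imaging to distinguish co-movement from brief contact, and line profiles to look for YFP outside an internal marker, which suggests the outer membrane.

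Second, both pairings occupy the same terminus and could share an error. Repeat with N-terminal tags, especially on the small protein, and look for basic residues beside its helix that might direct targeting. Add ER and Golgi markers for unassigned signal.

Third, excess protein can spill into other compartments or aggregate. Begin with three strains at OD600 0.1 each, image live at three days, and titrate, since thresholds depend on the construct.

Also image each protein alone with a full-length fluorescent tag. A site seen only with the partner suggests recruitment, although reassembled YFP can trap complexes.

If configurations disagree, report each, then mutate the suspected signal while tagging the opposite end. Losing the same compartment supports masking. How often tags hide a compartment is unknown, so exclude none on one configuration, and seek confirmation by immunolocalizing untagged protein.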